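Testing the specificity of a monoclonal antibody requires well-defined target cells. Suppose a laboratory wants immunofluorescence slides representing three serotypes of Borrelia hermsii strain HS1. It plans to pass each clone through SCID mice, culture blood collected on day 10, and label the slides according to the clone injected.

Those labels need verifying. B. hermsii changes its expressed vmp gene without antibody selection. With strain DAH at high doses, most day-10 SCID blood cultures are mixtures, so anticipate this in HS1. Amplify and sequence the expression locus from the inoculum and from day-3 and day-10 blood, before and after culture, using a known mixture to gauge sensitivity. Overlapping peaks indicate multiple serotypes. Where only late samples show them, first try collecting near day 3, if cell numbers allow. Make slides only from cultures that type as the intended serotype.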